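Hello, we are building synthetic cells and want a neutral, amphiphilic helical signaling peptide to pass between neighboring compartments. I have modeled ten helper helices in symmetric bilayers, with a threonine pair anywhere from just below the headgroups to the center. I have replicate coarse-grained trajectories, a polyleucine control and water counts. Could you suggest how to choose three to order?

Add a tail count before ordering. Central threonines can assist crossing by depleting core lipid tails while drawing in no water, so your present numbers may undersell them.

For each helix, average the tail beads lying within 2.0 nm sideways and within 0.5 nm of the bilayer's middle plane. Choose those furthest below the control, allowing for replica error, and let water decide between similar ones.

Evidence from different labs is mixed, so verify the choice by calculating your peptide's crossing barrier with those three and with your wettest helix.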